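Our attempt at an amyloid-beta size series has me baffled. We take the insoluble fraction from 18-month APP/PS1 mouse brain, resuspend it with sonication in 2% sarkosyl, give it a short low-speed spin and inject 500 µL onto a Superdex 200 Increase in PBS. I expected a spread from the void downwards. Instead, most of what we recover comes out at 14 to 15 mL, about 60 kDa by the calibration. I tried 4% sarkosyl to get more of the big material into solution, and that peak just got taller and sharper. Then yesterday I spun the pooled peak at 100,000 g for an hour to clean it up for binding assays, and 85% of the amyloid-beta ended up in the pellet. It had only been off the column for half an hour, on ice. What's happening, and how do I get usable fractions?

Your peak is most likely fibril fragments that stick to the column, then elute with the sarkosyl micelles. That would explain why more detergent sharpens it, and nothing of 60 kDa would pellet like that. Rapid reassembly is less likely. Prions can behave this way, though not consistently between labs, so check it for amyloid-beta, and don't treat these fractions as a size series.

1. Spin the load at 100,000 g for an hour. If it also pellets, the aggregates were already large.
2. Inject sarkosyl alone after a sample run, monitoring 214 nm. Amyloid-beta emerging with the micelles confirms sticking.
3. Make your series by sequential spins at 5,000, 20,000 and 100,000 g, or on a 10 to 50% sucrose gradient for finer cuts. Wash out detergent before binding assays and check sizes by EM.

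For small oligomers, run a detergent-free, ultracentrifuged TBS extract on the NaOH-cleaned column. Keep yesterday's pellet as a likely fibril sample.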